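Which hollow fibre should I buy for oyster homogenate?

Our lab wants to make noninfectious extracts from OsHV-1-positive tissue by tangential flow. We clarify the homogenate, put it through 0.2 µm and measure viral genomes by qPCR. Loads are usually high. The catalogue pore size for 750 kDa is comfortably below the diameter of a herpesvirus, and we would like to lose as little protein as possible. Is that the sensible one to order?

Order 500 kDa first, and keep using it only if its permeate passes an infectivity test. Catalogue cutoffs are nominal. Expect that a 750 kDa module may leak some 5% of the virus, and do not dismiss this as loose DNA. Cutting millions of genomes per injection to hundreds of thousands can leave mortality essentially unchanged.

To check your system, take 10 ml successively through 750, 500 and 300 kDa if you can borrow the other modules. Concentrate tenfold per stage, then return the fractions to their original volume with virus-free seawater. Use qPCR to obtain log10(feed/permeate) and, more importantly, concentration × injected volume. SYBR Gold counts on 0.02 µm filters help distinguish particles from free DNA, though they include phages.

Then compare survival of susceptible oysters injected with the fractions, feed or seawater. Any permeate that still kills needs another pass or a lower cutoff.

There is little evidence across brands or for direct filtration at 500 kDa, so test your actual product too. Survival supports its use without proving it virus-free.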